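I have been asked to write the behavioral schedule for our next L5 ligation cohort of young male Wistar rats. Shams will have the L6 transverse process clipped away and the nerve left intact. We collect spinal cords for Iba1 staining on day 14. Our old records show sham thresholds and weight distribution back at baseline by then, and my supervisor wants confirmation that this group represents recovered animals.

Thresholds tell me when a rat withdraws, but exaggerated reactions to stronger forces could persist. Reports are mixed, so I should check ours. I will test shams and naive rats preoperatively and on day 14, up to 100 g, scoring nothing, contraction, withdrawal, escape and licking or biting as 0 through 4. I will measure the area above score 1.2, from each paw's preoperative 1.2 crossing to the strongest filament. If that area grows more in operated-side sham paws than in naive paws, I cannot call them recovered.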